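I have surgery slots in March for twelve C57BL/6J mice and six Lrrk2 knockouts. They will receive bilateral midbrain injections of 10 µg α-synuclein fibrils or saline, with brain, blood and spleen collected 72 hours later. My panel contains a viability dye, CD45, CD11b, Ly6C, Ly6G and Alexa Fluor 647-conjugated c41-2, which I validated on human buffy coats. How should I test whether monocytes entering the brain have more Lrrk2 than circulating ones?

Change the mice before March. Your buffy coats were an easy test, because human macrophages carry roughly five times the LRRK2 of mouse macrophages, at least in culture. C57BL/6J cells could be indistinguishable from knockouts, and a new antibody may not rescue them.

Order wild-type mouse Lrrk2 BAC transgenics (JAX 012466), which reach human-like macrophage levels using the gene's own promoter. Keep knockouts in each session, plus a few nontransgenic littermates to see whether endogenous protein registers. Published support is sparse, so titrate on spleen and confirm transgenic separation before any surgery.

At harvest, treat perfused midbrain with collagenase IV (1 mg/mL) and DNase I (20 µg/mL) at 37°C for 35 minutes. Stain surfaces, fix, permeabilize and add c41-2. Gate live CD11b-positive, CD45-high, Ly6G-negative infiltrates, keeping both Ly6C subsets because the negative cells may be brightest.

Subtract the corresponding knockout median from each transgenic median, separately for brain and blood, then compare within animals. State that your answer comes from overexpressing mice, whose monocytes may behave differently.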